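Waiting a week seems a sensible way to count integrated HIV, since unintegrated DNA has time to clear. But in dividing primary T cells, those expressing the virus are probably outgrown meanwhile, so the count understates how much integrated. Given generations enough, a population sheds the evidence of whatever slows it.

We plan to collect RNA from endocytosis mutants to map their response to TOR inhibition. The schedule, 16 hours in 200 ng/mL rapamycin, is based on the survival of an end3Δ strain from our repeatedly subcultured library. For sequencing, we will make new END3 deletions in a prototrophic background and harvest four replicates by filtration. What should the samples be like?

The pilot strain has had far longer to adapt than the experimental ones. Adaptation hides costs, because cells that avoid them leave more descendants. Subculturing matches the week's wait, and probable suppressor mutants match the T cells that keep dividing. The pilot therefore overstates survival, and expression changes caused by death could be credited to End3.

Expect many dead cells: fresh end3Δ strains tolerate overnight rapamycin badly. Since the library's selection is already past, change the strain as well as the timing.

1. Check whether the library strain has lost the temperature sensitivity seen in fresh knockouts.
2. Deplete degron-tagged End3 and Pan1 with 250 µM auxin for 90 minutes before rapamycin, and verify their loss.
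3. Collect RNA within about three hours, confirming viability and including auxin-treated cells without degrons.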